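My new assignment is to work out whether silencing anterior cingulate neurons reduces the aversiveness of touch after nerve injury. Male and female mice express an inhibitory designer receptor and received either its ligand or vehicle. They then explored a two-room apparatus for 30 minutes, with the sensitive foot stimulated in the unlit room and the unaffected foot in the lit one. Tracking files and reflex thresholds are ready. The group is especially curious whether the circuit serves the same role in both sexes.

To claim that silencing removes a behavior, I need that behavior to exist without silencing. If vehicle females never learn to leave the unlit room, an absent ligand effect would resemble a sex difference in circuitry. Overall occupancy won't warn me, since a mouse that starts low and climbs can average the same as one that never changes.

I'll therefore draw each animal's lit-room percentage across six consecutive five-minute windows, avoiding cumulative curves because their points depend heavily on each other. The learning score is the sixth window minus the first. Taking vehicle males and vehicle females in turn, I'll ask whether they favor darkness overall, how many scores are positive, and whether the confidence interval supports a mean increase.

Only where they learn will I contrast ligand and vehicle scores. For a sex without learning, I'll display the trajectories and write that the circuit question is inconclusive. Combining sexes requires similar, successful performance in both.

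Evidence for female failure is limited and its cause unknown, so our own controls must decide. Flat curves wouldn't mean less pain, and I'll examine the thresholds for hypersensitivity regardless.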